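Has a treatment failed if it never touched its target? Antibiotics can appear inactive against bacteria within catheter segments placed under rodent skin. Tissue and immune cells clog the bore, probably obstructing the drug, and segments cut open beforehand can reveal activity that closed ones hide.

Sugar analysis has a similar difficulty. An hour in strong acid suffices for fine cellulose, but some coarse powders leave residue and yield too little glucose, probably because the acid soaks inward slowly. A procedure that suits accessible material can thus mislead when the way in is harder.

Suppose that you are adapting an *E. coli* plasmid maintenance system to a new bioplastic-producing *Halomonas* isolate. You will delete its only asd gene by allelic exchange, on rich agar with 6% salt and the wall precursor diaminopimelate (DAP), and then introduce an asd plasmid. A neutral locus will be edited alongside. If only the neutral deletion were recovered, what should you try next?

The borrowed protocol presumes that the new host is as easy to enter as the old. DAP must pass the envelope, as drug must pass the clog and acid the packed particle. Otherwise correct mutants die and the locus looks uneditable. *Vibrio natriegens* appears unrescuable by DAP, possibly for this reason, although in your isolate that remains a hypothesis. Cutting or milling would kill the cells, so test it by removing the need for entry.

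1. Introduce constitutive asd before deleting the chromosomal gene, on a compatible plasmid lacking the homology arms.
2. Repeat the exchange on ordinary salted medium, maintaining that plasmid.
3. Edit an empty-vector strain on DAP in parallel.
4. Screen by PCR from outside the arms, and sequence. If only complemented cells yield deletions, abandon the DAP-fed intermediate.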